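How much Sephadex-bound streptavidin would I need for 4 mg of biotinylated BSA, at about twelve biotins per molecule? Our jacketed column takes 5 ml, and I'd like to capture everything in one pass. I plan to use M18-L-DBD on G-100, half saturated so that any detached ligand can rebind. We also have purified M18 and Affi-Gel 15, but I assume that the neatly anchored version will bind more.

You would need at least 16 ml, so change resins. Saturated M18-L-DBD Sephadex holds at most about 0.5 mg of this BSA per ml, and half saturation cuts that to 0.25 mg. Your column would retain about 1.25 mg, or 2.5 mg fully saturated.

Randomly amine-coupled M18 on Affi-Gel 15 holds about 1 mg/ml. What your assumption leaves out is the amount of ligand:

Capacity (mg/ml) = tetramers (nmol/ml) × BSA per tetramer × 66 kDa ÷ 1,000.

Sephadex fills up at roughly 5 nmol of fusion tetramer per ml. If the chemical coupling goes to completion, the agarose carries three times that, easily outweighing the fusion's roughly 1.5-fold advantage per tetramer.

React 5 mg of M18 with 5 ml of Affi-Gel 15 in amine-free buffer, then block and wash. To check the batch, overload a small portion alongside ligand-free gel, subtract flow-through and washes from input, and assay the eluate too. Then pack the column and apply your 4 mg, which is below the expected 5 mg ceiling.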